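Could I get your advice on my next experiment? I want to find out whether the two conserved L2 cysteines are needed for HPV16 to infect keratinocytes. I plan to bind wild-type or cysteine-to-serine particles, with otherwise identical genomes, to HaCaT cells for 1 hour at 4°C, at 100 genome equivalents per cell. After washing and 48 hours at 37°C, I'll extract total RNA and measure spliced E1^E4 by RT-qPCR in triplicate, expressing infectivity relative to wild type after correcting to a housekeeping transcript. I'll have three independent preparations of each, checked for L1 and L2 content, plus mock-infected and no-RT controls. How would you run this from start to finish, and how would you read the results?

Let's follow a genome from the stock to the final Ct. We first count it as a genome equivalent, but unpackaged DNA would also count while delivering almost nothing. To mimic a tenfold defect, a mutant stock would need roughly tenfold less packaged DNA than we thought. That is unlikely across three purified preparations with comparable L1 and L2 per genome, and counting nuclease-resistant genomes settles it.

Next, our particle binds at 4°C or leaves in the wash. Attachment is mainly L1's job, so those losses should be similar. After warming, the genome either reaches the nucleus or is stranded or degraded along the way. Those losses are the infection defect we want to measure.

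Once in the nucleus, it is transcribed. Could mutant L2 alter that step despite normal delivery? L2 does accompany the genome, but only a few dozen copies at most arrive per particle, and early transcription depends mainly on host factors acting on identical regulatory DNA. These substitutions would have to suppress it severalfold over two days to mislead us, which is unlikely for changes in an N-terminal region involved in entry.

Finally, we extract the RNA. Leftover input DNA lacks the E1^E4 splice junction, so a junction-specific assay counts only new expression.

We can therefore run this as planned. We seed equally subconfluent cells, bind matched doses for an hour in the cold, wash identically and harvest at 48 hours. We DNase-treat the RNA, reverse-transcribe equal amounts, and include a wild-type dilution series to establish the measurable range. With comparable amplification efficiencies and clean mock and no-RT controls, relative infectivity is 2^(−ΔΔCt) for each preparation. A delay of 3.3 cycles means about 10% of wild type, 6.6 cycles means about 1%, and undetected signal is reported as below our limit. Near-wild-type values would mean the cysteines are dispensable. A large, consistent drop, which is the likelier result, means they are needed for infection, without identifying which entry step fails.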